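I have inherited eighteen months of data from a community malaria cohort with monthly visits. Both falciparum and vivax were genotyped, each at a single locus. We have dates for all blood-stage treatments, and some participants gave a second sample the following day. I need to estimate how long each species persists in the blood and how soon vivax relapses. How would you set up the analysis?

Plan on your vivax answers being too short. Relapses can repeat an earlier genotype, so a model can explain four months of continuous carriage as a few brief episodes, and it tends to favour that reading. Duration and time to relapse then shrink together, even with informative priors.

First, build the model. Give each genotype an acquisition rate, include a per-sample detection probability, and use Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Add relapse and liver-clearance rates for vivax. Sample these parameters together with infection and clearance times by MCMC, accounting for treatment and the protection that follows it.

Second, use your next-day pairs for the detectability prior. Reasonable starting points are about 0.5 for vivax and 0.7 for falciparum.

Third, and most important, find out what your design can recover. Simulate monthly visits across combinations of duration, shape, detectability and relapse rate, including durations several times the fitted one. Refit without altering the priors and plot fitted against true values. You cannot exclude any truth that yields estimates like yours.

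Fourth, judge the species separately. Falciparum usually comes back well, but runs low when detection is poor or k is small. Seasonal and uneven exposure are generally lesser concerns.

Fifth, tabulate runs of positive visits and fit vivax with relapse switched off. Mostly lone positives and a duration that stays short point to truly brief infections, although imperfect detection also fragments runs. Then discard alternate visits and see how far the estimates move.

Finally, unless long durations were recovered, report vivax duration as a probable lower bound on what genotyping can detect. Say that the mean may lie well above the credible interval and that relapses are probably less frequent than fitted. Do not rank the species on these figures alone. Evidence for the bias comes from one model family with constant relapse rates and detectability, and may partly reflect misspecification, so let your own simulations guide you.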